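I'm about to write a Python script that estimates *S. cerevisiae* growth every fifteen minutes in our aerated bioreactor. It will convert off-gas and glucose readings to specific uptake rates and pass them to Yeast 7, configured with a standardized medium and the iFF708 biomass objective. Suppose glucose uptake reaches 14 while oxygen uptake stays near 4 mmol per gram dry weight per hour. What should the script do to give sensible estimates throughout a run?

The natural first draft updates the two uptake bounds and calls the optimizer. At ratios like yours, that returns too much growth, because Yeast 7 exploits a high-flux loop involving mitochondrial aspartate transport. An adjustable ATP maintenance term won't take that route away, so start with this line immediately after loading the model:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Keep the aspartate-glutamate exchanger as supplied. On each cycle, constrain both glucose and oxygen to the current rates, maximize growth and log the result.

Can you count on it? With your present model, medium and objective, yes, you can expect good correlation with measured growth, if not an exact match. The effect isn't established for a later release or Yeast 7's own biomass definition. After either switch, the block is something to test: constrain both uptakes at your highest measured ratio and solve with the reaction open, then closed. A fall toward measured growth implicates it.

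For the script you are writing now, make the block unconditional.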